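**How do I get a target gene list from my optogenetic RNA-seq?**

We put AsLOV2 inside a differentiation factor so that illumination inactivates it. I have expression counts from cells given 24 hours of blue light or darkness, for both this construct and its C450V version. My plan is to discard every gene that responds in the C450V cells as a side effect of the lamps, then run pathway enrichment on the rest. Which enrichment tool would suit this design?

Fix the filter before choosing a tool, because it could discard your best targets. Over a day of illumination, C450V can retain roughly twentyfold switching in a switch whose parent manages over a hundredfold. It cannot form the flavin adduct, but may still signal through flavin photoreduction. Real targets would then look like lamp effects.

Make Q513L (full-length phototropin numbering), which disrupts transmission to the Jα helix and is the better first choice. Labs report mixed outcomes, so validate it on a known target before sequencing more samples.

Run Q513L, C450V, the parent and the factor without AsLOV2 in light and darkness, using your actual intensity for 24 hours. With a fluorescent reporter, calculate (dark − background)/(light − background), taking background from plain cells. Require a ratio near one and output resembling the dark parent, since a dead factor is also unresponsive. If C450V responds while the insertion-free factor does not, suspect residual switching.

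Then select genes whose light response differs between the parent and the validated control, and run any standard enrichment tool on those.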